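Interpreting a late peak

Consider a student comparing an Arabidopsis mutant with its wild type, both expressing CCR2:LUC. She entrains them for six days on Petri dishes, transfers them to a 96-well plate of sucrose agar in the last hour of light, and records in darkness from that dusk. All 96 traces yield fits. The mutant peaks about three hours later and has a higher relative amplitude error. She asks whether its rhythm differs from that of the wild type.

Late, weak rhythms can arise from handling when seedlings spend extra light/dark cycles in their wells before darkness. Here, recording began on the evening of transfer, so neither genotype had any such cycles. Every trace was also fitted, which means the averages leave no weak seedlings out.

The ordinary analysis is therefore appropriate. She should compare second-peak phase, period and mean relative amplitude error over the same window, with confidence intervals for the differences. If these hold in independent runs, she can conclude that the mutant's rhythm is later and weaker in darkness.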